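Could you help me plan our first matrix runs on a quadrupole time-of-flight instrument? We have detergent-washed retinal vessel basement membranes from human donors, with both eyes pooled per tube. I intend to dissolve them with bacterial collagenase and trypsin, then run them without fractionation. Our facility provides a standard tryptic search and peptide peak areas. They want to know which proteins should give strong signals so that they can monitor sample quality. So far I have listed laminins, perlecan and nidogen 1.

Keep the entire digest, including the collagenase supernatant, and add collagen IV to your list of strong signals. Leaving it off seems sensible because collagenase cuts its helix into pieces that a tryptic search misses. However, its NC1 domains resist collagenase and probably supply intense tryptic peptides, although that explanation is untested. Expect roughly an eighth to a fifth of matrix peak area, several times the share of nidogen 1. Laminins may still rank first.

1. Suspend each pooled preparation in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate at 37°C for 24 hours.
2. Reduce and alkylate in the same tube, then digest with trypsin overnight.
3. Confirm complete dissolution by centrifugation and microscopy. Neither enzyme achieves this alone.
4. Desalt everything and make three injections of 2 µg each.
5. Run the facility's usual tryptic search and obtain protein totals from peptide peak areas.
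6. Remove cellular contaminants, whose contribution varies widely. Calculate 100 × protein area / total matrix protein area, and report both chains and families.

Ask the facility to check that collagen IV is prominent and that its α1 signal is about double α2. Laminin α5, β2 and γ1 should be broadly similar. If collagen IV is faint, look for undissolved material and inspect its NC1 peptides before blaming collagenase. Other chains are less dependable, so an absent collagen IV α5 signal would not establish an unusual trimer.

The expected share rests on limited evidence, so confirm it on your instrument and let your replicates set the ratio tolerances. Label the results as signal shares, since they may understate how much collagen is actually present.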